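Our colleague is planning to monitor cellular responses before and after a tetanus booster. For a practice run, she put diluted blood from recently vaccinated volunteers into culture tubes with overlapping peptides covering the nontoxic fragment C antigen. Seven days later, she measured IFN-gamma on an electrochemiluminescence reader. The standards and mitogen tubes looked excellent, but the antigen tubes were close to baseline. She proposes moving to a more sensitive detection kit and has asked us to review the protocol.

Replace the peptide pool with recombinant fragment C protein before changing the detection kit. A week-long response needs continued stimulation of dividing T cells, and proteases in blood probably remove short peptides too early. A better kit cannot recover cytokine that was never made. The mitogen tubes show that the cells can respond, but say nothing about whether the antigen lasted.

1. Obtain low-endotoxin protein, because contamination can create misleading responses. Calculate culture exposure as EU/mL = EU/mg × µg/mL ÷ 1,000, and aim below about 0.1 EU/mL.
2. Prepare 1 mL cultures by combining 500 µL of 10 µg/mL protein with 500 µL of blood diluted 1:5 in RPMI with glutamine. This gives 5 µg/mL protein in 1:10 blood.
3. Add control tubes containing medium, mitogen, a known recall antigen in protein form, and an irrelevant protein from the same production process.
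4. Incubate for seven days at 37°C in 5% CO₂, collect the supernatants, and subtract each volunteer's medium value.
5. Before monitoring begins, run a known antigen as both peptides and protein, overnight and for seven days, in sensitized and unexposed donors. Choose one for which unexposed donors are available. This check matters because the evidence is preliminary, degradation is unproven, and other laboratories report mixed results.
6. Treat peptide responses that appear only overnight as a sign of a format artifact. Protein responses in unexposed donors suggest contamination or cross-reactivity, so use those donors to set positivity thresholds.
7. Keep one format across all visits, so that a reagent change is not mistaken for a booster effect.

If protein is unavailable, she can use the pool in overnight whole blood or ELISpot, although these favor circulating effector cells. Isolated mononuclear cells may also support longer peptide cultures, but need their own pilot. Higher or repeated peptide doses remain untested, and her practice run should not be recorded as showing absent immunity.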